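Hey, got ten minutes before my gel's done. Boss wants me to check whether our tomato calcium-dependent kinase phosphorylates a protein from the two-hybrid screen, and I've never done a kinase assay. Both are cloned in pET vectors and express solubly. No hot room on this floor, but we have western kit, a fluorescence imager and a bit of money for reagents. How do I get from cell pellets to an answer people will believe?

I'd use ATPγS and a thiophosphate ester antibody. It's a western readout that ignores any phosphate picked up in E. coli, where these kinases often autophosphorylate.

Assuming both are His-tagged, purify on nickel and desalt into 25 mM HEPES pH 7.5, 150 mM NaCl and 10% glycerol. Avoid phosphate, which precipitates calcium. Start making a kinase-dead mutant now by changing the catalytic aspartate to alanine.

In 30 µl, mix 100 to 200 ng kinase and 1 to 2 µg substrate with HEPES, 10 mM MgCl₂, 0.5 mM CaCl₂ and 0.5 mM ATPγS. Keep DTT low, as it consumes the alkylating agent. Incubate for 30 minutes at 30 °C, stop with 20 mM EDTA, add p-nitrobenzyl mesylate to 2.5 mM for an hour at room temperature, then blot.

Include no kinase, dead kinase, no substrate, 2 mM EGTA instead of calcium, and histone III-S as a positive control. People will believe a substrate band that needs active kinase, ideally rises with calcium, and repeats with fresh preps. Check the sizes first, because the kinase labels itself and could mask your substrate.

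If the kinase dislikes ATPγS, use ordinary ATP with Pro-Q Diamond on your imager, or a Phos-tag gel. Once it works, map the sites by mass spec and confirm with alanine mutants. These three methods also see any phosphate that E. coli's own kinases put on your substrate, so run untreated protein from the same prep alongside and count only signals or sites that appear or increase.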